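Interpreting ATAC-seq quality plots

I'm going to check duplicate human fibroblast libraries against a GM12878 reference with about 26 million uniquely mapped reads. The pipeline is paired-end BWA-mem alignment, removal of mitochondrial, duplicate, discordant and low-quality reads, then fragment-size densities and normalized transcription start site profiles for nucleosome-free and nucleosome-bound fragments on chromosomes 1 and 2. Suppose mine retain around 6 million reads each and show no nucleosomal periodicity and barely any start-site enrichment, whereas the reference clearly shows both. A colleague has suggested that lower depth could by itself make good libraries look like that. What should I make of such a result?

If I rejected these libraries and turned out to be wrong, what could have fooled me while the reference looked fine? Depth is the first candidate, since a deep reference doesn't show how a shallow library behaves. But sequencing less simply samples the same molecules more sparsely, adding noise without changing the expected shape of a size density or normalized profile. Six million reads are about three million pairs, and chromosomes 1 and 2 hold roughly a sixth of the genome. That leaves around half a million fragments, ample to show nucleosomal periodicity and enrichment pooled over thousands of start sites. Having about a quarter of the reference's reads only doubles the relative counting noise. I would need orders of magnitude fewer to lose both patterns.

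The other thing the reference can't check is handling specific to my samples. Tight size selection could erase periodicity, but it should leave start-site enrichment. A mismatched genome build could flatten enrichment, but it would leave periodicity, and it is unlikely with a shared pipeline. Losing both points more simply to transposition of DNA that had lost its chromatin organization.

I would therefore read these as poor libraries that deeper sequencing won't rescue. Downsampling the reference to six million reads should preserve both features and settle my colleague's question. I would then remake the libraries, checking cell viability, nuclear integrity after lysis and the ratio of transposase to cells, and assess them with a shallow run first.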